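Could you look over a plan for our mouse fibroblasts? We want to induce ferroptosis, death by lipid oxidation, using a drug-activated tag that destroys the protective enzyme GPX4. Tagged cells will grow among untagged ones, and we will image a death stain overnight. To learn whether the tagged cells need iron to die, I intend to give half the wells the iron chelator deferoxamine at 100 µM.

In HeLa cells with light-driven GPX4 degradation, that dose limits spread to neighbors without saving the triggered cells, whereas the chelator 2,2′-bipyridyl protects both. If your fibroblasts behave similarly, you would wrongly dismiss iron.

That is unsettled for your setup, and findings vary among laboratories, so check directly. Run vehicle, deferoxamine and bipyridyl, both chelators at 100 µM, with and without inducer and with solvent matched. Identify tagged cells before induction and score the populations separately. If deferoxamine saves tagged cells, keep it. Otherwise, pursue bipyridyl first, before ruling iron out.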